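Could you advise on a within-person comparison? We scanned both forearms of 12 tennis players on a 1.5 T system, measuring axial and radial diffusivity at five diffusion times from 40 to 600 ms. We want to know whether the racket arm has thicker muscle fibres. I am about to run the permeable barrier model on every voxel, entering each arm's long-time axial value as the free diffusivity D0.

Change that input first. Axial diffusivity probably exceeds D0, which would shrink your diameters and inflate permeability. Fit all three parameters freely to each forearm's region-averaged radial curve, and divide the resulting D0 by mean axial diffusivity beyond 50 ms. Legs give roughly 0.9, but your protocol needs its own ratio. For mapping, fix D0 at the cohort ratio times each arm's axial mean, and keep the membrane time scale τ near the regional estimates. Compare arms on diameter, because permeability will largely echo those settings. Believable values prove little, as random parameters produce them too.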